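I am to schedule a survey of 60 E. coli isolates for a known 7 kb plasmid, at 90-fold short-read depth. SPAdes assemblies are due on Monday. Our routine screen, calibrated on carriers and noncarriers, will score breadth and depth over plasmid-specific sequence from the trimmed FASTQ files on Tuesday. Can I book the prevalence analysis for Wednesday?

That depends on whether the negatives will need another round of work. When every result descends from one processing step, a mistake there spreads to all of them. SPAdes can omit a whole plasmid from both contigs and graph, so negatives from either would have to go back to the reads, or I could undercount carriers.

But Tuesday's input is the FASTQ files, which are the reads. The assemblies merely arrive first, and nothing that they omit is removed from the screen's input. Depth is adequate, and the thresholds rest on controls.

I'll book Wednesday, with no time reserved for reassembly. I'll run the screen as usual and label its negatives "not detected in the reads".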